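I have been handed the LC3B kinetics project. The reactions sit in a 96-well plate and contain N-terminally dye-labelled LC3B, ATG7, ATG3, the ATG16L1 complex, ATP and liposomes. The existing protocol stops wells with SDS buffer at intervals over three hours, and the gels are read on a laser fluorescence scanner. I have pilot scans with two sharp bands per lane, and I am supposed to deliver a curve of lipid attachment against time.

What will the scanner actually see? It detects dye, whatever is on the C-terminus. ATG7 and ATP make soluble AMPylated LC3B, which can run with LC3B-II, so my lower band could overstate attachment. I can't subtract a constant either, because conjugation may use up the intermediate over time.

I therefore need to separate the membranes before any SDS goes in. I'll stagger the starts so the reactions finish together, chill them and spin cold at about 180,000 × g for 30 minutes. Then I'll promptly remove each supernatant, match its final volume to the resuspended pellet's and load equal volumes. My percentage is 100 times the lower pellet band divided by all LC3B signal in both lanes. Any reaction during the spin will blur my earliest points.

I need wells without ATG3 throughout, since leaving out ATP abolishes both species. Liposome-free wells will reveal sticking, and a lipid tracer in another colour will check sedimentation.

I don't know whether the labelled forms overlap. If the lower supernatant band is negligible at every time, I can return to direct quenching.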